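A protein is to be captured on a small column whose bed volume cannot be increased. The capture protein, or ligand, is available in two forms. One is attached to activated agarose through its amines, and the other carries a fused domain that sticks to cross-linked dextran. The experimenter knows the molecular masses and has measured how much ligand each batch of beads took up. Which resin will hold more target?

Most people would first pick the fusion, since its binding sites face outward while random coupling spoils some. That reasoning covers only one factor in capacity.

The target bound by a millilitre of resin is the sum of what all its ligands hold. Let D be nmol of assembled ligand per ml of settled resin, calculated from the whole fusion's mass where applicable. Each ligand has s usable sites, of which a fraction e works. For a target of M kDa, it follows that:

Capacity in mg/ml = D × s × e × M ÷ 1,000.

Between resins, s and M cancel, leaving the density ratio times the efficiency ratio. Starting efficiencies of 0.75 for anchoring and 0.5 for coupling give orientation a 1.5-fold advantage. However, dextran can saturate at about a third of the coupled density, probably because anchors take up surface. Since 1.5 × 1/3 = 0.5, amine coupling then binds twice as much.

Therefore, rank resins by density times targets bound per ligand. These ratios rest on narrow evidence, and sparse coupling could reverse them, so overload each column for 30 minutes and subtract flow-through and wash protein from the input.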